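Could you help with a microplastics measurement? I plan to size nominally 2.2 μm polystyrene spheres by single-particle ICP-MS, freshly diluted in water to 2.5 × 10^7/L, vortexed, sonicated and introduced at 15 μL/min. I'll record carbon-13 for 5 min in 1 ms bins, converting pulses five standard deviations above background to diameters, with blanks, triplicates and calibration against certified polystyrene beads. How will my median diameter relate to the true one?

Your median should be close to the true diameter, probably within roughly 5–10%, provided the pulse distribution sits clear of the detection threshold.

Each sphere contains about 5.4 pg of carbon. Carbon ionises poorly and only 1.1% is carbon-13, but this is normally enough to detect on a well-tuned instrument in clean water. Spheres this small are essentially fully vaporised in the plasma, so the integrated signal follows their mass. Your calibration beads share their composition and density, and diameter depends on the cube root of signal, so even a 15% signal error gives only about a 5% size error.

The setting that deserves a second thought is the 1 ms bin. A particle's pulse lasts a few tenths of a millisecond, so a fair fraction will straddle two bins and could be read as smaller particles. Summing adjacent bins recovers most of that signal. Even without summing, splitting mainly adds a tail on the small side, which moves the median diameter only modestly. Calibration beads of similar size, processed in the same way, experience the same splitting, so most of that shift cancels.

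Your dilution is also suitable. You deliver 375 particles per minute, or about six per second. Even if all reached the plasma, fewer than 1% would share a bin with another, and vortexing and sonication keep aggregates scarce. Five minutes delivers about 1,900 particles, giving roughly 200–900 events at transport efficiencies of 10–50%, which is ample for a median. Transport losses lower the count without appreciably shifting the size of such uniform spheres.

Expect a main peak near 2.2 μm, somewhat broader than the true distribution because of counting noise, with the triplicate medians agreeing closely.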